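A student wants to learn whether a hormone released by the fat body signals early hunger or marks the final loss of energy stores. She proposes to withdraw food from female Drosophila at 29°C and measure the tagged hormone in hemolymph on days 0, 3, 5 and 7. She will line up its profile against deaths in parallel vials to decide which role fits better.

**1. Which routine choice could keep her from seeing a late hormone peak?**

The starvation medium could. Phosphate-buffered saline (PBS) is the usual base, yet in at least one genotype it gives females at 29°C a shorter life than mineral agar does. On mineral agar they survive as long as about ten days, leaving more time to collect hemolymph.

**2. How should she prepare and maintain the vials?**

She should add the published holidic diet's ions, trace metals and acetic acid buffer to 2% agar, with no sugars, amino acids, lipids, lipid-related metabolites, nucleic acids or vitamins. Each vial holds 15 mated females at 65% humidity, is checked for deaths twice daily and is replaced every two days.

**3. Would a peak just before death show that the hormone marks empty stores?**

No. Death does not establish that stores are empty, whether it comes on PBS or on mineral agar. She should run both the bleeding and survival vials on mineral agar, and measure triglyceride and glycogen in dying females before assigning the hormone a role.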